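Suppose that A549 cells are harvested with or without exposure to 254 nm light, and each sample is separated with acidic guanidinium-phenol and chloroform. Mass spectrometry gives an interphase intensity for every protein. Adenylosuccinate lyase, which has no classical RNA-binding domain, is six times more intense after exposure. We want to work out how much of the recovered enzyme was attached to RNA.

Interphase intensity is the sum of bound and free protein, and recovery of the free part rises when crosslinked complexes are present. Write the irradiated intensity as CL = B + kF and the control as nCL = F, where B is bound protein, F is free protein in the control, and k is the unknown increase in carryover.

Then CL/nCL = B/F + k. A ratio of six fits B = 0 and k = 6 perfectly well. Replicates reproduce k, and further extractions do not eliminate it, so the enzyme is merely a UV-enriched candidate.

To force k to equal 1, label the populations by SILAC, irradiate one, and mix them equally before extraction. Now B = CL − nCL, and total free protein is 2 × nCL. It follows that:

Bound-to-free ratio, S/N = (CL − nCL)/(2 × nCL).

Bound fraction = (CL − nCL)/(CL + nCL).

Threefold enrichment thus means half the recovered protein is bound. It does not give cellular occupancy.

Next, shrink F, which methanol precipitation would retain. Emulsify the guanidinium-phenol suspension with chloroform, add lithium chloride in isopropanol, and perform at least five cycles of gentle inversion and one-minute rest. Vortex, pellet, rinse in 95% methanol, deplete DNA, and repeat. Summing B over proteins and dividing by total intensity gives purity, which can reach roughly 90%.

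As F shrinks, trace crosslinks become significant, so rank by abundance and S/N against known binders. Doubt scarce proteins or S/N below 1, and demand more than 3 for comparisons between conditions.

Finally, a binding claim needs an immunoblot of equal aliquots that have not seen protease. The normal-mass band holds free protein without RNase, and free plus released protein with it, so S/N = (treated − untreated)/untreated. Run unirradiated material, nucleolin and β-tubulin as controls, and verify digestion by RNA staining. Without an increase, binding stays unresolved and needs another in-cell assay.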